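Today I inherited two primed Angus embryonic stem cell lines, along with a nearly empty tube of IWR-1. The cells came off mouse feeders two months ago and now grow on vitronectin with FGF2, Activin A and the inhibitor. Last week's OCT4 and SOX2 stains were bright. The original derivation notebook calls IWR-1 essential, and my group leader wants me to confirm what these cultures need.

That notebook describes life on feeders, which probably provided the WNT that IWR-1 opposes. On vitronectin, both markers may last at least four passages without it. Not every lab finds this, so I'll check.

Both lines get four arms for five passages: 2.5 µM IWR-1, 3 µM CHIR99021 to activate WNT, both, and neither. Withdrawal on feeders will be my positive control. If only that control and CHIR99021 alone lose staining, my cells are WNT-sensitive but currently need no protection. I'll still reorder, since dropping IWR-1 permanently requires long-term, karyotype and differentiation checks.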